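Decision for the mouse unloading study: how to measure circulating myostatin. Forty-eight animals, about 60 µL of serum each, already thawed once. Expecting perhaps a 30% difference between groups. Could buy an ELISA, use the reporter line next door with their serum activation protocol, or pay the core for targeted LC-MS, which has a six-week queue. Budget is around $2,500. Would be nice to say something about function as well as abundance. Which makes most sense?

I'd book the targeted LC-MS, provided the core has an established myostatin assay that fits your volume and budget. It distinguishes myostatin from GDF11, is little affected by binding proteins, and should be precise enough for a 30% difference.

1. Confirm that they use a myostatin-specific peptide with a labeled internal standard, and get a quote. You have about $50 per animal, including controls.
2. Keep the serum at -80°C and aliquot at the next thaw. One previous thaw is unlikely to matter if all samples were treated alike.
3. Run everything blinded and randomized in one batch, with pooled serum as a quality control.

If the core needs to develop the method, or six weeks is too long, buy a mouse-validated total myostatin ELISA with documented low GDF11 cross-reactivity. Duplicates will take two plates, usually $1,200 to $1,600. Check dilution linearity on spare serum first.

I wouldn't make the reporter your main measurement. Its variability could hide 30%, it also responds to activins and TGF-β, and activated serum shows what can be activated rather than what was active in the mouse. For function, measure phospho-SMAD2/3 in unloaded muscle if you saved it, although that reflects the whole pathway. Otherwise, run pooled leftover serum on the reporter with and without a myostatin-selective neutralizing antibody as supporting evidence.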